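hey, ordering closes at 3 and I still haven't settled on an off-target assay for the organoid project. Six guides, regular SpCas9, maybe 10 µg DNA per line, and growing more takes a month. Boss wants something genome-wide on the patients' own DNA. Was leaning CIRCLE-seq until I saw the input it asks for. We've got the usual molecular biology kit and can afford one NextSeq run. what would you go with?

I'd go with CHANGE-seq. It works on the same principle as CIRCLE-seq, but tagmentation brings the input down from about 25 µg to about 5 µg per prep, and it still gives you genome-wide sites on each patient's own DNA.

If Tn5 is slow to arrive, CIRCLE-seq is still an option. Its yield can depend heavily on fragmentation, and using enzymes instead of sonication can bring the input down to about 4 µg. For that route, order KAPA HyperPlus and the CIRCLE-seq stem-loop adapter today, and digest to 300 bp in EDTA-free buffer. It's less established, so check digestion time and circle yield on commercial DNA first.

The catch with either is that each cleavage reaction takes about 125 ng of circles (up to 250 ng for CIRCLE-seq), so don't count on enough for six separate guides. I'd circularize 5 µg per line and plan on one six-guide pool plus a no-Cas9 control, splitting into smaller pools if yield allows. Assemble each RNP separately, then assign sites by sequence similarity. Pooling can cost sensitivity at weak sites and won't distinguish overlapping guides, so also run each guide alone on commercial human DNA. Do that first, and it doubles as your practice run.

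Before 3, order unloaded Tn5, the published CHANGE-seq adapter oligos with their exact modifications, and the commercial DNA. Preloaded Nextera enzyme won't work because it carries the wrong adapters. You'll also need KAPA HiFi Uracil+, Taq ligase, USER, T4 PNK, T4 ligase, Plasmid-Safe DNase, exonuclease I and lambda exonuclease. Check your stocks of Cas9, guides, proteinase K, SPRI beads and Illumina library reagents, including hairpin adapters and index primers, against the protocol. Put the oligos through first, as they'll probably take longest.

Aim for 5 to 10 million 150 bp read pairs per single-guide library and more for pools. A high-output run gives you about 400 million, enough for several lines. Save some DNA as the unedited control for amplicon sequencing of the top hits in edited organoids, since many sites cut in vitro are never edited in cells.

If neither route works out, multiplexed Digenome-seq is simpler and fits your DNA supply, but it needs about 30x coverage, so it only suits one run if you have very few lines. Either way, start expanding the organoids today so a failed prep doesn't cost you a full month.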